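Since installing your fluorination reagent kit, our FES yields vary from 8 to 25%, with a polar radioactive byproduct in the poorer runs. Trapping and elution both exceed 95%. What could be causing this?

Assuming you use the usual MMSE cyclic sulfate precursor, my best bet is incomplete hydrolysis, leaving the polar fluorinated sulfate intermediate. Unreacted fluoride is the main alternative, since good trapping and elution do not show that it was dry enough to react.

To distinguish them, run radio-TLC before and after hydrolysis, alongside a fluoride spot. Fluoride stays at the origin on silica in 95:5 acetonitrile and water, while the intermediate should move. Then reheat some poor crude with fresh acid and check by HPLC. If the polar peak becomes FES, hydrolysis is the problem.

1. Hydrolysis may be marginal because a new eluent brings more base or changes the solvent left at that step. Compare the old and new formulations, then check acid delivery, reactor sealing and actual temperature. A reasonable starting point is 1 to 2 M HCl in aqueous acetonitrile at 110 to 120 °C for 5 to 10 minutes, within your vessel's pressure rating.
2. Drying may be inconsistent, particularly if the new eluent contains more water. This gives low incorporation before acid is added. Check vacuum and gas flow, add another 1 mL acetonitrile evaporation, and use fresh anhydrous solvent.
3. Excess base or damp storage may be degrading the precursor, also leaving free fluoride. Try a fresh 1 to 2 mg portion dissolved just before use, with roughly 1.5 to 2 mg of potassium carbonate and 10 mg of Kryptofix if that is your system. Keep cartridge conditioning constant, because it contributes base too.
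4. Radiolysis is worth pursuing if the poor runs had the highest starting activities. Confirm with a low-activity run, shorten holds, and add ethanol or ascorbate after hydrolysis.

If the cause remains unclear, compare the kit with your previous reagents using the same precursor lot. If only the kit fails, return to those reagents and send technical support the lot numbers and both sets of traces.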